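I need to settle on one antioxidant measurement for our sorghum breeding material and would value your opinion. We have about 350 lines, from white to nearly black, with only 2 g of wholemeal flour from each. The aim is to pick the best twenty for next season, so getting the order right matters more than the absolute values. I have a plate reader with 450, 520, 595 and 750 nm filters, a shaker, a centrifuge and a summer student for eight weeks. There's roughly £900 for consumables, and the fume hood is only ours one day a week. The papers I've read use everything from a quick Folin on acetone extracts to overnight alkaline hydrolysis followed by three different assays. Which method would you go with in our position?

I'd use ABTS on a single acidified methanol extract, read with your 750 nm filter. It's cheap, responds well to sorghum tannins and other phenolics, and its broad absorbance band makes 750 a fine substitute for 734 nm. Your dark lines' pigments would interfere with DPPH at 520.

Shake 50 mg of flour with 1.5 mL of 1% HCl in methanol for two hours in screw-cap tubes, then centrifuge. Extract each line twice, on different days. About 140 tubes per hood day covers everything in five weeks, leaving one for a pilot and two for repeats. Dilute aliquots in water while you have the hood, refrigerate them and read the next day, checking in the pilot that they stay clear and stable.

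Make the radical with 7 mM ABTS and 2.45 mM potassium persulfate (final concentrations), left overnight in the dark. Dilute in 75 mM phosphate buffer, pH 7.4, to an in-well absorbance near 0.7. Add 190 µL to 10 µL of diluted extract in triplicate and read at exactly 30 minutes against 0 to 400 µM Trolox. Try both fivefold and fiftyfold dilutions, going further if inhibition exceeds 80%, because saturated wells would make your best lines tie.

Randomise the lines and put standards and a bulk reference flour extract on every plate to catch drift. Then re-extract the top forty and choose on the combined means. This should fit within £900 and leave most of your flour.

Folin at 750 nm is my fallback if ABTS proves hard to keep steady, as the two usually rank sorghum very similarly. Alkaline hydrolysis is only worth the labour if bound phenolics are a breeding target.

Expect tannin lines to dominate, which grain colour won't reliably predict. If digestibility or astringency matters, run vanillin-HCl on the shortlist before picking your twenty.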